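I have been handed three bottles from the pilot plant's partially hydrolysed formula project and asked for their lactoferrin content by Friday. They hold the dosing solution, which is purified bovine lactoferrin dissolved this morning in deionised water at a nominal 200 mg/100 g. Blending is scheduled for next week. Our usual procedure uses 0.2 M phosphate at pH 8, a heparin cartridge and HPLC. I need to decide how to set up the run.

Lactoferrin results run low when food components hold the protein back or when metals such as calcium inhibit its binding to heparin. That is why each dairy product needs a spike recovery check, and why poor recovery can call for pH 6.0 phosphate with urea, salt, EDTA and Tween 20.

These bottles, however, contain only purified protein and deionised water. There is no food to release it from and no dairy calcium to sequester. I will use the usual procedure.

1. I will weigh about 1 g of each solution, make it up to 10 mL with our plain phosphate, mix gently and check the pH. With no residue, there is nothing to extract again.
2. I will load a measured volume onto heparin, staying within the cartridge's capacity. Our routine standard will go through too, to confirm binding at this phosphate strength.
3. I will wash the cartridge, elute with buffer containing 1 M NaCl and record the eluate volume.
4. I will separate the eluate on a wide-pore C4 column using water and acetonitrile, each with 0.1% trifluoroacetic acid, and detect at 280 nm.
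5. I will calibrate over 10–250 µg/mL, require r² of at least 0.995 and make sure my samples fall within that range.
6. I will calculate mg/100 g as C × V × D / (10 × m). C is the eluate concentration in µg/mL, V is its volume in mL, D is the total diluted volume divided by the volume loaded, and m is the sample mass in grams.

I can report those values as heparin-binding lactoferrin. If the blended formula comes to me later, I will check its recovery separately, since laboratories have mixed results with such products and neither buffer is guaranteed to suit it.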